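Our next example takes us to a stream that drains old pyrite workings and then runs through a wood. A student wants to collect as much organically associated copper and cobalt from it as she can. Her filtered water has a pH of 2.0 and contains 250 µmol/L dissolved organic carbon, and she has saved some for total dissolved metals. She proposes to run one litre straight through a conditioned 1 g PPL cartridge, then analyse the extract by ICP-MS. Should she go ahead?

Think about when loading untreated water costs you metal. In an ordinary river near pH 8, most organic ligands carry a charge, and the sorbent lets them escape with whatever they have bound. There you would add HCl to reach pH 2. You would break some complexes, but catch so much more organic matter that you would finish with about double the copper and quadruple the cobalt.

Now look at her pH reading. The stream is already at 2.0. Its ligands are as protonated as that treatment would make them, so there is nothing to adjust, and she should load the water just as she proposed.

Her quarter of a millimole of carbon fits easily on a gram of sorbent. She loads slowly, washes with two cartridge volumes of 0.01 M HCl, dries the bed with nitrogen and elutes with at least 5 mL of methanol. After measuring the extract, she subtracts her blank, divides by the dissolved metal loaded, and states the loading pH beside that recovery.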